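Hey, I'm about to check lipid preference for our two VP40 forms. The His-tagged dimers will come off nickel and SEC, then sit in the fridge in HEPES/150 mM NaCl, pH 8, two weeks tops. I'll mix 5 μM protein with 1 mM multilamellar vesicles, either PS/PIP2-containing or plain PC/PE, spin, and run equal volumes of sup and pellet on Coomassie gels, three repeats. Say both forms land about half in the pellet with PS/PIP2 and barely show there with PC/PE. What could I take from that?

I'm thinking first about what co-sedimentation was built for: soluble peripheral membrane proteins that stay in the supernatant unless a vesicle carries them down. It relies on the protein not pelleting by itself and on the vesicles pelleting well. VP40 dimers are soluble peripheral binders, and multilamellar vesicles sediment readily, so the material fits.

VP40 does self-assemble, though, so I wonder whether two weeks in the fridge could produce aggregates that mimic binding. To explain this result, about half the protein would have to sediment on its own, and that would show up equally in the PC/PE tubes. Those pellets are nearly empty, which rules out storage aggregation as the explanation. Assembly triggered by PS/PIP2 could strengthen retention, but that is still a lipid-dependent interaction.

Next I wonder how much membrane is available, since only the outermost layer is exposed. If roughly a tenth of the 1 mM lipid is accessible, I have about 100 μM for 2.5 μM bound protein, or around 40 lipids per protein. That is crowded enough that the half-bound figure could partly reflect surface capacity. It cannot create the preference over PC/PE, but it could hide an affinity difference between the forms. I'd also resuspend the pellet to the supernatant's volume so that equal loading gives the true fraction.

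I would take the result as good evidence that both VP40 forms bind PS/PIP2-containing membranes in preference to neutral PC/PE at this salt and pH, with similar amounts bound under these conditions. That answers your lipid preference question. It doesn't establish equal affinities or distinguish PS recognition, PIP2 recognition and general attraction to negative charge. If you later want those answers, I'd titrate the lipid and compare PS-only, PIP2-only and charge-matched vesicles.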